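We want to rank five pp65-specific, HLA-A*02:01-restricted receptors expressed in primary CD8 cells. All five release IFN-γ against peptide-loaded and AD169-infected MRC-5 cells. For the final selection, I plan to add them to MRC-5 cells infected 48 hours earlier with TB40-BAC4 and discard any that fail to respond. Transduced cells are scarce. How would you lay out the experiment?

Spend a few cells on a pilot first, because that design could leave all five at background. AD169 probably succeeds by delivering so much pp65 that presentation precedes evasion. With less antigen, TB40-BAC4's US11 appears able to suppress recognition despite the absence of US2, US3 and US6. Pretreatment with IFN-γ may not rescue it.

Take your highest-avidity receptor and one virus stock. Compare addition at 48 hours with addition at infection, sampling the continuous cultures at 24 and 48 hours. Engineered cells can respond clearly in the latter design at multiplicities of 0.1–1. Findings vary among laboratories, however, and timing may not explain everything, so change dose and effectors separately too.

Run uninfected, peptide-loaded and AD169-infected MRC-5 controls, and confirm infection by IE-1 staining. Measure test supernatants undiluted and calculate (infected − uninfected) / (peptide-loaded − uninfected).

Rank the receptors only under a condition that gives a clear response to infected cells. A blank result across the panel is no reason to discard them.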